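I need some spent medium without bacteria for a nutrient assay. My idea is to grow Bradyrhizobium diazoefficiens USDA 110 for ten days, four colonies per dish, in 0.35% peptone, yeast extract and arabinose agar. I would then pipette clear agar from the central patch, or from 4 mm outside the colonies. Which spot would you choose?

Neither is free of bacteria. Expect around 10⁸ CFU/ml in that patch and 10⁷ at your outer spot. How do the outer ones get there? By swimming, I should think.

Look farther out, and test before collecting. Starting about 16 mm from the edge, work inward with clean tips, suspend 100 µl samples in 900 µl of sterile water and drop plate serial dilutions. Treat uninoculated agar and agar with a known cell spike identically, and count on day five. Use only positions that match the uninoculated control with good spike recovery, describing them as cell-free to your detection limit.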